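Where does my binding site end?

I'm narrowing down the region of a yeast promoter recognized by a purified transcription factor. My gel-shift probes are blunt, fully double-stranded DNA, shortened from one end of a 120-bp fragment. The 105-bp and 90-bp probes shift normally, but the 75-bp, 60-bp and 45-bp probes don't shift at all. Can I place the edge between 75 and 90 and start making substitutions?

Yes, you can. Consecutive failures deserve suspicion when you trim a folded, single-stranded molecule such as a regulatory RNA. There, a leftover piece of hairpin may pair with the core, and cutting past the hairpin can bring activity back. Your probes are DNA duplexes, so every base keeps its partner after shortening and no stem arm is set free.

Use the 90-bp probe as your shortest working fragment, refine the edge with a few intermediate lengths, and make substitutions around it. Cover some bases before position 75, since the site may straddle that cut.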